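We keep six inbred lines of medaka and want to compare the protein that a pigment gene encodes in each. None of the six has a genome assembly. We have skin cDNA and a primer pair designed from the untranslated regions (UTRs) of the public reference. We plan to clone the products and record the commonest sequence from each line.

After n cycles, a transcript's yield is roughly its starting amount times (1 + e)^n, where e is its amplification efficiency. Modest efficiency differences therefore compound enormously. Even inbred fish can carry duplicated first exons with different 5′ UTRs, making each transcript's e depend on the forward primer. Replicates preserve that bias, whereas changing primers can expose it.

From the outset, amplify every line with two non-overlapping forward primers, one near the start codon and one farther upstream, each separately with the same reverse primer. Trace disagreements to genomic copies before choosing a sequence.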